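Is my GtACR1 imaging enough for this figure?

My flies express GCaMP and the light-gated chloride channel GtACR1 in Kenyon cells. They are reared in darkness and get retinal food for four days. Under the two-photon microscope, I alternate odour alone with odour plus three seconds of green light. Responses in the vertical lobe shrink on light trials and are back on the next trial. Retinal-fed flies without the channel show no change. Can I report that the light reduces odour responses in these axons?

Yes, you can. The time to distrust lobe imaging is when a channel has been acting on the cells for days. With prolonged NaChBac expression, for instance, Kenyon cell axons can recover their calcium signal while spikes remain nearly absent. In that situation you would count spikes during current steps, or image the somata if you had no patch rig.

Your flies grew up in the dark, though. The protein was present but essentially shut until your three-second pulses, so the cells had no days of altered activity to adjust to. The ordinary within-fly comparison is appropriate.

Use one lobe outline for all trials, subtract background, and calculate ΔF/F from each trial's pre-odour baseline. Make sure the green light is not bleeding into the frames you measure. Average over the same odour window in both conditions, then take light minus no-light for each fly. Plot those paired values and compare the differences with your channel-free group, treating the fly as the replicate. You can then write that GtACR1 activation reversibly reduces odour-evoked axonal calcium.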